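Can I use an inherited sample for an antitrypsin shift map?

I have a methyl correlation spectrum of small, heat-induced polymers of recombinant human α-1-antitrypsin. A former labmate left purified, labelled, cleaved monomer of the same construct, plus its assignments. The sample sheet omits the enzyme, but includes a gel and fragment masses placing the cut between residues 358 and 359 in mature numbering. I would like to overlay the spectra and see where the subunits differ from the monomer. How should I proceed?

You can use that sample and do the ordinary comparison.

A cleaved reference misleads when its inserted strand is too short. Glu-C, for example, cuts at P5–P4, and the four missing residues displace methyl peaks around the base of sheet A by up to roughly 0.3 ppm. Those displacements can pass for subunit contacts. Your fragment masses settle this, because 358–359 is the P1–P1′ bond. Whichever enzyme was used, the strand is full length, and a fresh digest would only cost you protein.

1. Check by SDS-PAGE that the sample has survived storage and is free of intact monomer and covalent complex.
2. Exchange it into the buffer used for the polymer.
3. Collect both spectra at one temperature. If the polymer lines are broad, try 328 K, which both species tolerate and which sharpens the polymer signals.
4. Check the inherited assignments against your new monomer spectrum, following the peaks through intermediate temperatures if necessary.
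5. Carry the assignments over to the polymer, beginning with peaks that agree within 0.05 ppm in ¹H. Allow bigger jumps only when the structure makes them plausible.
6. For each methyl, calculate Δδ = √[ΔδH² + (ΔδC/4)²], where ΔδH and ΔδC are the proton and carbon differences in ppm.
7. Colour the cleaved structure by Δδ and look for clusters. Valines 145, 173, 311 and 321 are good reporters to inspect first.

For small heat-induced polymers, expect a very close overlay. Any reproducible differences deserve attention, since a shortened reference strand cannot explain them here.

When you write this up, remember that agreement tells you the conformation of each subunit and gives only indirect information about how neighbours are joined. Support for this interpretation is strongest for small, mostly circular polymers made by heating, so repeat the comparison if you later make polymers with denaturant.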